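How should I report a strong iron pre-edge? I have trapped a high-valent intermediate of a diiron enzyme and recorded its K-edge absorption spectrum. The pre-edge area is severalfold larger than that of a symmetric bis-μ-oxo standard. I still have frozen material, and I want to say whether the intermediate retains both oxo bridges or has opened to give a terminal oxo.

Most people would take the area ratio and declare the core open. However, making a closed core's bridges unequal can raise its calculated area about fourfold, into open-core territory. That estimate rests on limited modeling, so recalculate it for your site.

Report strong distortion, then measure the Fe–Fe distance by EXAFS. Roughly 2.8–3.0 Å suggests closed, and 3.2 Å or longer suggests open. Also run Mössbauer spectroscopy. A single narrow doublet argues against a distorted closed core, although two doublets don't establish one. Assign whichever structure satisfies both measurements and the pre-edge.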